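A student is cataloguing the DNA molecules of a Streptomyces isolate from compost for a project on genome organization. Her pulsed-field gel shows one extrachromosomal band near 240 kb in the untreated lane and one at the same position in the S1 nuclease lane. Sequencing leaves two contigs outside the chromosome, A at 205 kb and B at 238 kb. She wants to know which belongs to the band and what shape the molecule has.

Question 1. Must she choose between A and B?

Answer. No, because one band sets only a lower limit on plasmid number. A could be a linear plasmid that assembled short, while B could be a circle that stays in the well until S1 opens it. Both would then run near 240 kb in the treated lane.

Question 2. Which experiment would expose that arrangement?

Answer. She should prepare a Southern probe unique to each contig, rule out cross-hybridization, and blot both lanes without trimming off the wells. Probe A would mark the band in each lane. Probe B would mark the untreated well and the S1 band. Merely confirming that S1 is active would not distinguish one plasmid from two.

Question 3. If probe A marks both bands, is A linear?

Answer. It may be, but certain circles enter gels untreated. She should use an enzyme with one site far from A's putative ends. A circle would yield one fragment near 240 kb. A linear molecule would yield two shorter fragments totaling about 240 kb, although her probe might detect only one.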